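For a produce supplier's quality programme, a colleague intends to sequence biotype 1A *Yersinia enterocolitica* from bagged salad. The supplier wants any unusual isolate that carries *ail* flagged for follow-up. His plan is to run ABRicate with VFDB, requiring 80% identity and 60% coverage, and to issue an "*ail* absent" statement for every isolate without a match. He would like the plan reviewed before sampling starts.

Most of those statements would be correct, simply because biotype 1A seldom has *ail*. The programme exists to catch the exceptions, however, and nothing in the plan shows that it can.

In biotypes 2/3, 4 and 5, these settings with one VFDB version leave *ail* undetected in whole collections of carriers, although other virulence genes come through. Whether the rare 1A carriers are also missed has not been established, and a long run of negatives would look the same either way.

He should annotate the salad assemblies with Bakta 1.10.1 and extract *ail* by script, which recovers missed carriers in the affected biotypes. To drop that step, he would need independently confirmed 1A carriers from the lineages concerned, plus a non-carrier, run through his exact pipeline. All the carriers must show *ail*, and the non-carrier must not. A related species is no substitute.

The plan should go ahead with annotation added, and each statement should name the method, versions and any thresholds behind it.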